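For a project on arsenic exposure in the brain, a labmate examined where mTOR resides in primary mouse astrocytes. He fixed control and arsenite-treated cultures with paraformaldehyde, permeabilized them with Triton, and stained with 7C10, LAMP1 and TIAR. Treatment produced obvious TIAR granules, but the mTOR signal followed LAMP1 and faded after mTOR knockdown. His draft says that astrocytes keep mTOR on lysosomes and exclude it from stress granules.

The claim of exclusion needs a second mTOR antibody. Clone 7C10 reveals lysosomal mTOR and can leave granules unstained even when another antibody detects mTOR in them. His knockdown validates the visible signal but cannot uncover a missed pool.

He should prepare paired coverslips from both control and treated cultures. One gets 7C10 with LAMP1. The other gets a granule-detecting antibody, such as Santa Cruz sc-1549-R, with TIAR. They must be separate because both mTOR antibodies are rabbit. If sc-1549-R is unavailable, he can screen antibodies against different epitopes on arsenite-treated cells.

For each antibody, he should measure signal inside the marker mask relative to nearby cytoplasm, without comparing brightness between antibodies. Another pair stained for Raptor will help, since Raptor in apparently mTOR-free granules is a reason to suspect the antibody.

The evidence for this selectivity is qualitative, and cross-reactivity is not fully excluded. He should therefore confirm that the antibody works in mouse astrocytes and that any granule signal falls after mTOR knockdown. For now, his images establish only the lysosomal pool.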